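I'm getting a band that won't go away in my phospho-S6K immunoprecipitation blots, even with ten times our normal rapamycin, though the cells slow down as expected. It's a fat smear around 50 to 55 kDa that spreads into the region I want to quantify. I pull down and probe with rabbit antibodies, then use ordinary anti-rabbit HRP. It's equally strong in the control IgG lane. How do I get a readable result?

That band is almost certainly the heavy chain of your IP antibody. Your secondary detects denatured rabbit IgG, which explains why it appears in the control lane and ignores rapamycin.

Switch to a conformation-specific anti-rabbit HRP, such as TrueBlot, which preferentially recognizes the native probing antibody. Start at 1:1,000 and boil samples for five to ten minutes with fresh 50 to 100 mM DTT, because incompletely denatured IgG still shows up. Use only 1 to 2 µg of IP antibody, and run an 8% gel well down to separate p70 S6K from any residue.

There are good alternatives, depending on what you have:

- A light-chain-specific secondary moves the background to about 25 kDa, and is my next choice if the smear persists.
- A mouse phospho-Thr389 primary works with an anti-mouse secondary cross-adsorbed against rabbit IgG.
- Crosslinking the antibody to the beads and eluting with low-pH glycine is worthwhile for frequent IPs.
- If you only need phosphorylation status, skip the IP, since Thr389 is usually detectable in 20 to 30 µg of lysate.

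Return to your normal rapamycin dose and include input and control IgG lanes. The IgG lane should now be nearly blank, while the band near 70 kDa should disappear with rapamycin. Quantify it against total S6K from the same IP.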